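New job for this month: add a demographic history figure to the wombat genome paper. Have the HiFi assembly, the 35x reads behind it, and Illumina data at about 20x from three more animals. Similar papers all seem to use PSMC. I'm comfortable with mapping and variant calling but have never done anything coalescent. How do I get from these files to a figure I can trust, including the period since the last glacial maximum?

Use PSMC on all four animals, but expect it to say little about the period since the glacial maximum, because resolution usually fades around 10,000 to 20,000 years ago.

1. Map to your assembly with minimap2 for HiFi and BWA-MEM for Illumina. Keep autosomal scaffolds over 1 Mb and mask repeats.

2. Make a diploid consensus per animal using bcftools mpileup, bcftools call -c and vcfutils.pl vcf2fq, retaining invariant sites. Require mapping quality 30, base quality 20 and depth between 10 and twice the mean.

3. Convert with fq2psmcfa, then run psmc -N25 -t15 -r5 -p "4+25*2+4+6". Repeat with the leading 4 split into 2+2 and into 1+1+1+1. Splitting can create a false recent peak as well as remove one, so choose for each animal the pattern that minimises extreme single-interval spikes, keeping the unsplit one if all are clean. Smoother is not necessarily correct, so report your choices and show the alternatives in a supplement.

4. Use splitfa and psmc -b for 100 bootstraps each, with that animal's chosen pattern.

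5. Plot with psmc_plot.pl, stating a published marsupial mutation rate per generation and a wombat generation time. Show plausible alternatives, since these shift every date.

6. Downsample the HiFi reads to 20x and overlay the curves under a shared pattern. A remaining offset could reflect platform or population differences.

For the postglacial period, try SMC++, which combines unphased genomes, although four is thin and they must share a population. Ten or more would be better. Otherwise, shade that period as unresolved. Check runs of homozygosity too, because inbreeding can mimic a recent crash.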